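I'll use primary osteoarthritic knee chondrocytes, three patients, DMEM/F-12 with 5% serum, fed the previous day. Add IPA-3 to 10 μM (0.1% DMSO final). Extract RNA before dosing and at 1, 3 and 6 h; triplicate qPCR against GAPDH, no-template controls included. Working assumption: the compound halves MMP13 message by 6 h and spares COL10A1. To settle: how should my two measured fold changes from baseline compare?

Let's list what happens to these cells between baseline and harvest, since all of it enters our fold change. They receive IPA-3 and DMSO, leave the incubator briefly, and age six hours. The plastic stays the same, and because we fed them yesterday, there is no fresh serum pulse. Serum may bind some inhibitor, but that affects potency, which our assumption already covers.

Could DMSO move these markers itself? It can alter chondrocyte gene expression, and a baseline comparison would credit that to IPA-3. To erase or mimic our effect, though, it would need to shift a transcript about twofold in six hours. Such effects are mainly a concern near 1% and above, or with longer exposure. At 0.1%, we expect much less.

IPA-3 is also a reactive disulfide, so it can affect cellular thiols, which limits how confidently we can attribute a response to PAK. Could that disturb our reference? GAPDH protein is redox sensitive, but we measure its abundant, fairly stable message. Any drift would also scale both targets equally, preserving their ratio.

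So, on the working assumption, we should measure MMP13 at about 0.5 of baseline and COL10A1 at about 1.0 at six hours, making the MMP13 fold change half that of COL10A1. That is roughly one extra normalised cycle for MMP13 and none for COL10A1. We would expect little separation at one hour and partial separation at three. A six-hour DMSO well would document the solvent's contribution, but is unlikely to change that reading.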